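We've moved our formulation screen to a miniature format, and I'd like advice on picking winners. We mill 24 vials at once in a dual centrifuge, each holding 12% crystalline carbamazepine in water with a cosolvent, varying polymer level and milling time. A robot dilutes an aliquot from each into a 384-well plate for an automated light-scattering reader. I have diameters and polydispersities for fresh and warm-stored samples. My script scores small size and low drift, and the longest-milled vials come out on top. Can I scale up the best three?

Each number on your plate comes from a tiny aliquot that has been pipetted, diluted and left standing before the laser probes a small part of the well. Abundant nanoparticles survive that journey. Sparse micron-sized needles may stay in the vial or sink below the beam. A recrystallising formulation can therefore return an excellent diameter and polydispersity.

Your script may even favour such formulations. Solubility rises as particles shrink, so the finest can dissolve and feed large crystals most readily. A cosolvent that dissolves more drug helps this along, as does warmth. Put a microscope check ahead of the score.

1. Prepare the set again and redisperse each vial. Examine an undiluted drop at 200× and 500×, under a coverslip so it cannot dry. Photograph the same number of fields each time and record whether any needles exceed 2 µm.
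2. Mark positive vials as initial failures and keep them out of the storage comparison.
3. Split the others into sealed portions at room temperature and 40 °C. After ten days, repeat the microscopy. Run the plate too, diluting with drug-saturated vehicle filtered at 0.1 µm so that the particles do not dissolve.
4. Have the script discard every formulation with needles before it ranks anything. Adding zeta potential or redispersibility would not replace this step, because they address aggregation and caking.
5. Remake the best survivors independently and check them in the final vehicle.
6. If nothing passes, shorten the milling, increase the steric polymer and screen again.

Experience with this screen comes from very little beyond one drug, so let your own slides show whether longer milling hurts here. A ten-day pass will justify further development but will not give you a shelf life. For now, your data show only that mean size changed little, with crystal growth unassessed.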